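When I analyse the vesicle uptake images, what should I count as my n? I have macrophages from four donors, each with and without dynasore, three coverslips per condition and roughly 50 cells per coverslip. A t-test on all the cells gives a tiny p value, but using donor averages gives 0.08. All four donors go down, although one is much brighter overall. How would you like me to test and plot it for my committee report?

Your n is four, the number of donors. Cells and coverslips from one donor aren't independent biological replicates, so the tiny p value from pooling them overstates the evidence.

I'd use a two-tailed paired t-test on log-transformed donor means, called a ratio paired t-test in Prism. Subtract background, average the cells on each coverslip, then average the three coverslips to get one value per donor per condition. Pairing makes each donor its own control, and logs suit an inhibitor that probably removes a proportion of uptake. In R, use t.test(log(dynasore), log(control), paired = TRUE), then exponentiate the estimate and confidence limits to get the fraction of uptake remaining.

Check whether your 0.08 came from an unpaired test, where the bright donor would swamp the effect. Even a paired test on raw intensities can suffer, because that donor probably has the largest absolute drop. If the four treated-to-control ratios are similar, the log analysis will reflect that consistency. Keep the bright donor in, but confirm that its images aren't saturated and that both conditions were acquired with the same settings.

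Plot the donor means on a log axis, with one colour per donor and a line joining each pair. Add the coverslip means or individual cells as faint points behind them, a layout known as a SuperPlot. The legend should give the test and say "n = 4 donors, three coverslips per condition, about 50 cells per coverslip".

For the committee, lead with the effect size: "Dynasore reduced uptake in all four donors, to X% of control (geometric mean, 95% CI Y to Z, p = P)." Mention that you chose the log analysis after seeing the data. If the interval still includes no change, describe the reduction as consistent but preliminary, and use these results to size a follow-up with the donor number fixed beforehand. Skip the Wilcoxon test, since with four pairs its two-sided p value cannot fall below 0.125.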